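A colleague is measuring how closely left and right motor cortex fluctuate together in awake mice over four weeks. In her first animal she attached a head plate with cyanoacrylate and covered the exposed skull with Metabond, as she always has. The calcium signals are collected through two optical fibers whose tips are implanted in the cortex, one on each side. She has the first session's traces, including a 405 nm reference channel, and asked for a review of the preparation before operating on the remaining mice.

Self-curing glues and cements cause trouble when the brain is imaged through them. They can set around bubbles or develop drying marks, permanently hiding pixels and spoiling the comparison with the opposite hemisphere. Such windows are the reason to consider UV-cured NOA61 under glass, which allows corrections before hardening, although experience varies among labs and needs checking locally.

Here, the light travels inside fibers that end in the tissue. None of the measurement passes through cement, so its transparency is irrelevant. Its job is to hold the implants still, which Metabond does well. She should continue as usual:

1. Under the approved anesthesia and analgesia, expose the skull, remove the periosteum, and clean and dry the bone.
2. Level the head and drill small holes at matching left and right coordinates.
3. Control any bleeding, then lower each fiber slowly to the same depth.
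4. Apply Metabond around the ferrule bases, keeping their polished ends clean. Let it set fully before releasing the holders.
5. Attach the head plate, cover the remaining bone with cement, and cap the ferrules.
6. After recovery, clean the connections before each session and record at consistent light power.
7. For each side, fit the reference channel to the calcium channel and calculate ΔF/F as (signal − fitted reference) / fitted reference.
8. Compute the Pearson correlation between the two corrected traces, comparing similar behavioral states across weeks.
9. Confirm both tip positions histologically at the end.

At each session she should check that the implant is firm and look for abrupt jumps shared by the signal and reference channels, which can indicate movement or a loose connection. A void in the cement matters only if it weakens the anchor or the seal. The review recommends no change of adhesive.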